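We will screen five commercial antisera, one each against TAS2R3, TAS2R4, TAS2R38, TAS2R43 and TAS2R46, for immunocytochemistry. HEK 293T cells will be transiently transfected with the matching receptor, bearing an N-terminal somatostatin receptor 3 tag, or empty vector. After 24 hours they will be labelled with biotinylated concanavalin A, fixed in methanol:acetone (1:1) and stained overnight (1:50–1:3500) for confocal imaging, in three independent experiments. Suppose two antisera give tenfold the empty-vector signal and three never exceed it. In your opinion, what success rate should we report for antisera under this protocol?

A negative stain counts against an antiserum only if its antigen was present, and concanavalin A marks the cell surface without confirming receptor expression. General transfection failure is unlikely, however, because two antisera give strong receptor-dependent signals in the same system. An individual construct would have to yield almost no protein in all three experiments. HEK 293T cells transfect readily, and the somatostatin receptor 3 tag is a standard way to express bitter receptors in them. Even poor surface delivery would leave intracellular receptor accessible after permeabilisation. Assuming sequence-verified plasmids, missing antigen is therefore a less likely explanation than antiserum failure, although staining for the tag would confirm this.

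Methanol:acetone might also disrupt an epitope, or the tag might obscure one at the N-terminus. Either could make an antiserum fail here yet work elsewhere, but both are part of the protocol being assessed. The seventyfold dilution range makes a poorly chosen concentration unlikely.

The success rate to report is two of five, or 40%, for detecting overexpressed, tagged receptors under these conditions. The other three should be described as giving no specific staining in this protocol. That count does not establish performance in native tissue or selectivity among related TAS2Rs.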